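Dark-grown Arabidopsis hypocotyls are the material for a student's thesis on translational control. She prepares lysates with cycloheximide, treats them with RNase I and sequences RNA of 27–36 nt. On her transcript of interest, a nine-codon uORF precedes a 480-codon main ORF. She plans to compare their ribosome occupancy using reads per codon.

**What does her library leave out?** It omits 21–25 nt footprints from vacant-A-site ribosomes. These persist with cycloheximide in lab-dependent amounts, typically modest but occasionally half.

**Which way is her comparison skewed?** The uORF probably looks too empty, perhaps just slightly. Short footprints can be overrepresented near starts and, according to one lab only, at stops and in leaders, which covers all nine codons.

**How can she find out, given mixed results across labs?** She should sequence 20–38 nt, confirm short-read periodicity, and compare the ratio from all footprints with that from long ones.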